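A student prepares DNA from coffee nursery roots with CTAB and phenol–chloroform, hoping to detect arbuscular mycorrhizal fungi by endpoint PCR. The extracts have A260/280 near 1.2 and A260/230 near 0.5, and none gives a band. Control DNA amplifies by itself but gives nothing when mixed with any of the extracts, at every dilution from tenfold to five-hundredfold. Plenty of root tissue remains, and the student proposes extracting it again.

The control DNA stops amplifying whenever extract is added, even after heavy dilution. That observation guides all three answers.

**1. When would it be a mistake to replace extracts with such ratios?**

It would be a mistake if they were untested extracts from a kit with inhibitor removal. Those often contain material that absorbs ultraviolet light but leaves polymerase working after dilution, so they deserve a trial PCR.

**2. Is the contamination harmless here?**

No, it is not. These preparations had no inhibitor-removal filter, and they suppress a template known to work. A shortage of fungal DNA could not explain the loss of the control band. The ordinary conclusion, that the extracts are too dirty to use, is correct, and the blank lanes say nothing about colonisation.

**3. What should the student do next?**

The student should re-extract as proposed, using a bead-beating soil kit with inhibitor removal. The new extracts should then be diluted and amplified alongside positive and no-template controls, with the spike repeated on any that stay negative.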